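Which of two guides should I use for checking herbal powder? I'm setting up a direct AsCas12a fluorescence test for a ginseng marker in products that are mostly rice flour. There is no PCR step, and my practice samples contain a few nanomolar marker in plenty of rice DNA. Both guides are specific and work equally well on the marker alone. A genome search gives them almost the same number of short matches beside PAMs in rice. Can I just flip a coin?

Look at their seeds first. Even with tied decoy counts, unrelated DNA can hold one guide back several times more than the other. Read the first eight spacer letters from the PAM end of the guide RNA. You want mostly purines, about five or more, and after that as little GC as possible. Adenine-rich seeds usually lose the least speed, while pyrimidine-rich ones, especially those loaded with uracil, lose the most. The pattern comes from few guides in random DNA, so try both in your rice extract, subtract no-target wells, and see which hits half-plateau sooner.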